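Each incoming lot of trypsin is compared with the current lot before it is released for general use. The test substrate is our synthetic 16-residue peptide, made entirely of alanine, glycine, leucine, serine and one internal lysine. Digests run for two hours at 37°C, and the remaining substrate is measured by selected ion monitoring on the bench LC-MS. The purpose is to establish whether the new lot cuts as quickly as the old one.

Substrates with oxidizable residues, especially methionine, can gain oxygen without being cut, and their oxidized forms must then be counted with the parent. Our substrate has no readily oxidized residue, so measure the unmodified peptide alone.

1. Prepare matched reactions with a stable internal standard, which compensates for injection differences.

2. Sample before adding equal amounts of each trypsin lot, so that the baseline precedes any digestion.

3. Acidify all aliquots identically to about pH 2 with formic acid. Trypsin is a serine protease, so EDTA will not stop it.

4. Take full scans of the initial and final samples to select abundant charge states and confirm the expected fragments. Disappearance without products may indicate adsorption.

5. Record the same parent ions throughout, so that areas are comparable, and calculate R as parent area divided by standard area.

6. Fit ln[R(t)/R(0)] = −kt for each lot, because a rate uses the whole time course. Report the new lot's k divided by the current lot's k as its relative activity.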